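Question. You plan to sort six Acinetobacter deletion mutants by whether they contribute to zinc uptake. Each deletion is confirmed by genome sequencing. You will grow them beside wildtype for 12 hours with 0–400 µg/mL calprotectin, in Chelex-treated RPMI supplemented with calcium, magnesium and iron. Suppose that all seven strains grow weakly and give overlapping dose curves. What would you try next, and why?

Model answer. The usual worry would be that the genes are still intact, but sequencing excludes that. More telling is that the method takes away several nutrients in order to study one. When a second requirement goes unmet, even capable cells perform badly. Mouse B cells briefly deprived of serum, for example, switch poorly to making IgE antibody despite ample stimulation, because steroid hormones leave with the serum.

Here Chelex strips out manganese, the recipe never replaces it, and calprotectin binds it as well as zinc. A working zinc transporter cannot relieve manganese starvation, so wildtype may sink to the mutants' level, and real uptake genes would be discarded.

I would repeat the main dose series with zinc as the only limiting metal, adding MnCl₂ to 25 µM final and no zinc. That exceeds the roughly 17 µM manganese that the top dose can bind. Since results differ between laboratories, I would check the explanation with parallel series containing neither metal, 25 µM zinc alone, and both. An uptake mutant should fall behind wildtype with manganese alone and recover with zinc. I would require both findings, because excess zinc also fills calprotectin's manganese site, making zinc rescue by itself ambiguous.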